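When measuring surfactant phospholipid synthesis or secretion in unpassaged A549 monolayers, it is tempting to wait three weeks for type II differentiation. However, in low-glucose DMEM, with the final 48 hours serum-free, lipid secretion per unit protein peaks around day 7 and then declines. Phosphatidylcholine secretion and ABCA3 transcripts peak at the same time. Phosphatidylglycerol synthesis falls progressively and is nearly undetectable by day 25.

Old cultures can nevertheless look mature. Proliferation markers fall, sterol esters accumulate, and surfactant protein A (SP-A) rebounds to its day 7 level by day 25. Yet over a third of cells are dead or dying by day 15, and basal respiration drops by about two thirds by day 25.

Crowding is a possible but unproven explanation for the decline, and starvation from low glucose, intermittent feeding and serum withdrawal is another. The late SP-A rebound and lipid storage may be stress responses.

Plan as follows.

1. Use low-glucose DMEM rather than Ham's F-12. DMEM gives about 40% more labelled lipid secretion on day 4, and the gap widens by day 7. Seeding 200,000 cells per 90 mm dish in 10% serum and feeding every two to four days works.
2. Harvest on day 7 for secretion, when labelled lipid output is about 40% higher than on day 4. Measure phosphatidylglycerol synthesis on days 4 to 7, ahead of its pronounced fall after day 10.
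3. Label before each harvest. Using 0.5 µCi/mL carbon-14 acetate in serum-free medium for the final 48 hours works.
4. Stain an unlabelled parallel well with annexin V and propidium iodide, because dying cells can release membrane lipids.

The late decline in secretion in DMEM holds per cell as well as per unit protein. In Ham's F-12, labelled lipid secretion falls slightly between days 4 and 7, and phosphatidylglycerol synthesis nearly disappears by day 25. Don't assume that the same timing holds, or that long culture is safe, with other seeding densities, high glucose, daily feeding, continuous serum or antibiotic-free medium, or in primary type II cells, air–liquid interface cultures or three-dimensional cultures.

In those settings, start with day 7. If you need a later harvest, first compare that day with days 4, 7 and 10 for viability and secreted lipid phosphate per milligram of protein, including a late set fed daily with extra glucose. Phosphatidylglycerol synthesis needs its own check.

Late harvests still suit studies of culture stress itself. Otherwise, unless late output and viability hold up, harvest DMEM cultures on day 7 for secretion, and no later for phosphatidylglycerol synthesis, however mature older cultures look.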